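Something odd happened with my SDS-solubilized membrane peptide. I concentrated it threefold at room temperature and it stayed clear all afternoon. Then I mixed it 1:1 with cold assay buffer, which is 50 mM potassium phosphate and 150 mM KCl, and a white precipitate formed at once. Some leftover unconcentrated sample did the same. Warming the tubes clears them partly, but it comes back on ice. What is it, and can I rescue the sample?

It's almost certainly potassium dodecyl sulfate, which is far less soluble than the sodium salt, especially in the cold. That explains why it clears on warming and why the unconcentrated sample did it too. To confirm, mix your SDS buffer without peptide 1:1 with cold assay buffer, and you should get the same precipitate.

The sample is probably recoverable, but keep everything, because a hydrophobic peptide can come down with its detergent.

- Warm it to 37 to 40 °C, diluting with potassium-free SDS buffer until it clears. Then desalt or dialyze while warm into 50 mM sodium phosphate and 150 mM NaCl with about 0.2% SDS, using a cutoff that retains your peptide.
- If it won't clear, chill and spin it, then dissolve the pellet in warm, potassium-free SDS buffer. Check both fractions by A280 or a Tricine gel to locate the peptide.

Next time, use the sodium version of the assay buffer at room temperature, since SDS itself can crystallize below about 15 °C. If you only need the cold, lithium dodecyl sulfate in potassium-free buffer works well.

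If the assay requires potassium, exchange the peptide into DPC or DDM first, because simply precipitating the SDS may leave it with nothing to keep it soluble. Before assaying rescued material, spin it and remeasure the concentration.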